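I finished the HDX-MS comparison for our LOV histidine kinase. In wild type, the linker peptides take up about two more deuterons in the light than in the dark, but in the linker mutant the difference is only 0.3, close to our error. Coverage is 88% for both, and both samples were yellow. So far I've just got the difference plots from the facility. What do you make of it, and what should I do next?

My best bet is that the mutation uncouples the linker from the LOV domain, but difference plots can't tell you which state it's stuck in. Yellow samples also only show that flavin is present, so the photocycle still needs checking.

Ask the facility for uptake curves for all four conditions, with replicate errors and raw spectra. These should help separate three possibilities, likeliest first:

1. The linker is already loose in the dark. Mutant uptake will match or exceed lit wild type in both conditions. If it has plateaued by the first time point, a remaining response could be hidden, so repeat with 3 to 30 second labelling near 0 °C.

2. The linker stays dark-like. Uptake will resemble dark wild type in both conditions. If peptides around the flavin still respond to light, you have good evidence that the signal stalls before the linker.

3. Too little mutant was in the lit state, perhaps because it recovers faster. Differences will shrink in the LOV core too. Repeat with saturating blue light before and throughout labelling.

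Compare identical peptides where possible, because those spanning the mutation can differ in cleavage and intrinsic exchange rate. Also check that the mutant's 88% coverage includes the linker residues that respond in wild type.

While you wait, record UV-visible spectra of both proteins before and after about 30 seconds of blue light. Compare the flavin-to-protein ratio, the bleach near 450 nm and its recovery. Use your labelling buffer and temperature, since D2O usually slows recovery.

Then measure autophosphorylation in dark and light, starting with 2 to 5 µM protein, 1 mM ATP and 5 mM magnesium chloride over 30 minutes. Set up under red light and use radiolabelled ATP or Phos-tag gels, without boiling, as phosphohistidine is labile. Normal photochemistry with light-independent activity would support uncoupling. If activity is absent, check folding and oligomeric state. If it still switches, regulation probably doesn't need the full linker change.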